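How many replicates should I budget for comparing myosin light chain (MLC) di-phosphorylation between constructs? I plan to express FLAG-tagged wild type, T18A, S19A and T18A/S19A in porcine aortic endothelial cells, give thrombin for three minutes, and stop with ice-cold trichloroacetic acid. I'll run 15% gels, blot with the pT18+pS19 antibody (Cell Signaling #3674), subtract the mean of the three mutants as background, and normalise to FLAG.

Best answer: The usual fear is that phosphatases will add scatter during harvest, but your acid stop takes care of that. I'd look instead at the background, which assumes that a probe specific for a natural protein stays specific on altered versions.

Specificity only covers the alternatives that someone examined. In worms, the pgp-12 promoter is described as specific to the excretory cell, yet it also works in other embryonic tissues, so their contribution could be credited to that one cell.

Your unexamined alternative is MLC phosphorylated only at T18, which is scarce in native lysates but is what stimulated S19A provides. Its signal would pass for di-phosphorylation or inflate your background, and replication would fix neither error.

On blots, #3674 does detect that form, probably because binding depends mainly on pT18. Expect bands for wild type and S19A, and none for T18A or T18A/S19A, however specific the antibody looks in native lysates or stained cells. Take background from the double mutant alone. Pilot all four constructs, with and without thrombin, on 10% gels containing 30 μM Phos-tag and 60 μM MnCl2, checking that the S19A signal runs at the one-phosphate position. On a total-MLC blot, divide the two-phosphate band by the sum of all three forms, and choose your replicate number from that fraction's variation between experiments.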